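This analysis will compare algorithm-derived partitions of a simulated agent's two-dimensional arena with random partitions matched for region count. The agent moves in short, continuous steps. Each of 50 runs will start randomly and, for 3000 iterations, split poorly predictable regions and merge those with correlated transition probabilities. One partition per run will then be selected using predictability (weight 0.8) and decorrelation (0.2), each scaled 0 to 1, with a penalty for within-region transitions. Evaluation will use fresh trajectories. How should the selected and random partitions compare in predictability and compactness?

The selected partitions should be more predictable and more compact than the random ones. Short, continuous steps give neighbouring positions similar futures, so splitting and merging by transitions favours contiguous patches. The hand-picked weight of 0.8 could undo this reading only if other reasonable weights selected partitions no better than random. However, the weight enters only at selection, among candidates already shaped by the same split and merge rules. Moving it to 0.7 or 0.9 might change the winner and shift the margin, but is very unlikely to erase it. An advantage on fresh trajectories across the 50 runs will therefore be read as a real gain in both predictability and compactness.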